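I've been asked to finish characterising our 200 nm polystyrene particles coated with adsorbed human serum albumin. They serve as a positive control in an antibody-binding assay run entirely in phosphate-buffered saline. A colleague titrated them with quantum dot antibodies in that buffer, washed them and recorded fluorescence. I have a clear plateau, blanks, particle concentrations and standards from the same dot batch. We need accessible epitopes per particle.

A hasty correction for serum screening would make this count ten- to twentyfold too low. That problem arises when antibodies must bind in concentrated serum or plasma, where loosely associated proteins probably obstruct them even after free target is removed. These particles are both measured and used in plain buffer, so the existing titration represents their working conditions.

I'll subtract the blank, convert plateau fluorescence to dot concentration using the standards, and divide by particle concentration. Assuming about one antibody per dot, I'll report that as the approximate accessible count in buffer.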